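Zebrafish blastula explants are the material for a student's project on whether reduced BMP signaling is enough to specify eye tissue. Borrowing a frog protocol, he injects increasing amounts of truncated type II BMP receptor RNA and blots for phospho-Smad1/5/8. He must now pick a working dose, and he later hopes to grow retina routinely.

Why not simply maximize BMP inhibition, as usual? In Xenopus caps, even partly effective receptor doses can suppress Activin/Nodal–Smad2, and that combination promotes retina, exaggerating BMP's role.

How should he choose? He should divide each pathway's phospho-Smad/loading ratio by the control's, then take the strongest BMP inhibition leaving phospho-Smad2 within control variation. Possibly no dose qualifies.

Should he block both to grow retina? He should first compare eye-field expression and retina formation with and without Activin/Nodal inhibition. Published findings conflict, and sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells.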